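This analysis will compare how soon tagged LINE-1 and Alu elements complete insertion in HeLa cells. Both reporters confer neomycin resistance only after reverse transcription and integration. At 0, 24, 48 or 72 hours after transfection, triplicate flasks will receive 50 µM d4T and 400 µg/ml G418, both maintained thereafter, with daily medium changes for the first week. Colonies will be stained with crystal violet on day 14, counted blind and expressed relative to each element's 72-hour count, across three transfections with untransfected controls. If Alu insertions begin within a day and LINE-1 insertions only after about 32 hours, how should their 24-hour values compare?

Each count will be read as the cumulative number of insertions made before d4T stopped further reverse transcription. Dividing by the same element's 72-hour count removes the difference in overall activity between the reporters. The 0-hour flasks will show any escape from the block, and the untransfected flasks will confirm killing by G418.

Prolonged d4T exposure could in principle cost colonies through toxicity. To distort the comparison, however, it would have to remove LINE-1 colonies selectively from the 24-hour flasks. Both elements are tested in the same cells at the same dose, and the 24- and 72-hour flasks receive similar exposures, 13 and 11 days. Any modest loss will therefore largely cancel in each ratio, and what remains will be shared by both elements. It could not plausibly erase one element's colonies while sparing the other's.

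The expected values thus follow from the onset times. At 24 hours, some Alu insertions will already be complete and able to found resistant colonies, while LINE-1 will be blocked about eight hours before its first insertions would appear. The exact Alu fraction will depend on how quickly events accumulate over the next two days.

The 24-hour value should therefore be higher for Alu, at a measurable fraction of its 72-hour count, while the LINE-1 value should be at or near zero, with colonies first appearing in its 48-hour flasks.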